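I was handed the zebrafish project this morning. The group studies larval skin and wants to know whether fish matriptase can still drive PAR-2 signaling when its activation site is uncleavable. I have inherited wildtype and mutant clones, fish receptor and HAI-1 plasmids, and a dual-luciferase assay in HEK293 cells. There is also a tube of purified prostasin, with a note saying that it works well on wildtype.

That note doesn't validate the tube for my mutant. Soluble prostasin can make locked matriptase look dead, although it signals roughly like wildtype with coexpressed, anchored prostasin. So I need a plasmid encoding full-length, active prostasin with its anchoring signal intact. I'll cotransfect 100 ng per well in 24-well plates, fix the HAI-1 amount, include catalytically dead versions of both proteases, and normalize to corresponding wells lacking matriptase. The evidence comes from one overexpressed mutant, and fish proteins may differ. Before believing any negative, I'll require both fish wildtype and human R614Q to respond.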